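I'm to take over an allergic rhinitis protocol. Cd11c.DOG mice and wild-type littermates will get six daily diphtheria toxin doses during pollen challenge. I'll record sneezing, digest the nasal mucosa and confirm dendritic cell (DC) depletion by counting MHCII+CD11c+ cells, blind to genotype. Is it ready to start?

What bothers me is that one number stands for several populations. If one goes down as another goes up, that number can report that nothing happened. Bees can divide their time evenly between two lights while mostly entering one first, probably because they linger in the other.

My opposing quantities would be conventional DCs lost and inflammatory DCs gained. In allergic lung under repeated CD11c-directed depletion, CD64+ inflammatory DCs can overshoot control numbers and conceal the loss completely, even within the CD11b+ gate. I don't know that the nose does this, but if so I could abandon a protocol that works.

Before starting, I'll extend the panel with XCR1, CD11b, Mgl2, CD64 and CD26, and pilot it on inflamed mucosa. I won't exclude macrophages on CD64 alone, because I need to count the CD26-low CD64+ DCs. A gain there that offsets conventional losses would show masking. My criterion for depletion will be fewer XCR1+ cDC1s and Mgl2+ cDC2s, in absolute numbers, than in the challenged, toxin-treated littermates.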